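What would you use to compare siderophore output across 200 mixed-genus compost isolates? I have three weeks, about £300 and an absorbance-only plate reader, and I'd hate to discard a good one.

I'd use the liquid CAS shuttle assay in 96-well plates, which should fit your budget. Screen on glucose and succinate separately, plus another substrate if affordable, since any one can hide a strong producer. Grow duplicates in deep-well plates in low-iron M9 with casamino acids and vitamins, sampling on days 2, 4 and 7.

Phosphate interferes with CAS, but cutting it can lower yield, so dilute supernatants and blanks fivefold in water. Try one-tenth phosphate on a few isolates in case dilution hides weak signals.

Mix 100 µL each of diluted supernatant and reagent, and read at 630 nm after one and four hours, with medium blanks and a known producer on every plate. Dilute anything that saturates. Record growth, but don't rank solely on signal per OD, since clumping distorts it.

To avoid losing good isolates, also grow everything on another medium, such as R2A agar, and add a CAS overlay. Rank isolates by their best condition, keep anything strong in either test, and treat poor growers as untested. Retest the best 30 in triplicate in week three, and freeze all 200 in glycerol.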